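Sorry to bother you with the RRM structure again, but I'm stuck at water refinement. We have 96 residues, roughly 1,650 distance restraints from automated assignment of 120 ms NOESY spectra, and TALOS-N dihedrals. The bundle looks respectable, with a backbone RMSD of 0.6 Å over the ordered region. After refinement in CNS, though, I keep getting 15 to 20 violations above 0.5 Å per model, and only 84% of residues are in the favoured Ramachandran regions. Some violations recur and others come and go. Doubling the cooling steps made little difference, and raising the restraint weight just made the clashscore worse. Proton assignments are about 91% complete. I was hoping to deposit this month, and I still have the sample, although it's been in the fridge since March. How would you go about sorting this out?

I'd suspect misassigned or overtight restraints. Restore the default weights and inspect the peaks behind violations recurring in over half the models. Missing proton assignments encourage wrong matches, so correct those, remove artefacts and rerun the automated assignment.

Intermittent violations often reflect competing restraints or tight bounds. Spin diffusion at 120 ms can shorten apparent distances, so try loosening the upper limits by 0.5 Å, and recalibrate if most violations vanish. Keep only strong TALOS-N predictions, allowing at least ±20°.

If the violations appear only after moving into CNS, check atom naming, stereospecific assignments and averaging conventions first.

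You probably won't need new data to deposit this month. If stubborn cases remain, compare a fresh HSQC with the original and, if unchanged, record a 60 ms NOESY.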